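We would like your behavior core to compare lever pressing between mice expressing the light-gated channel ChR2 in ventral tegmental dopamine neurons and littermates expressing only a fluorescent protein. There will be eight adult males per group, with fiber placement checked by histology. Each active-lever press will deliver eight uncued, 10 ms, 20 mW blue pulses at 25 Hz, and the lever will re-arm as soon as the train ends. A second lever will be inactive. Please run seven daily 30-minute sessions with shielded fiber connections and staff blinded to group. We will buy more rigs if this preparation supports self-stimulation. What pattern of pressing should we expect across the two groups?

Eight pulses at 25 Hz make a burst lasting about 0.3 seconds, close to the firing with which ventral tegmental dopamine neurons signal reward. Will enough light reach them? Blue light scatters strongly in brain, but ChR2 needs only around one milliwatt per square millimeter, and 20 mW should exceed that for several hundred micrometers below the tip. Histology will identify misplaced fibers.

The absorbed light becomes heat, so could that alter behavior? Each train delivers 80 milliseconds of illumination, or 1.6 millijoules. Even nonstop pressing averages only about 5 mW, which should warm nearby tissue by roughly a degree at most, and real pauses will reduce that. Controls receive the same light per press, so I don't see heating creating a large false preference.

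Does immediate re-arming risk driving the neurons into block? Pulses are separated by 30 milliseconds of darkness, enough for most channels to close. Some spikes may drop out during back-to-back trains, and dopamine release may sag, but reinforcement does not require perfect following. Presses made during a train may go unrewarded, which merely makes press counts exceed train counts.

Could mice press for escaping light, or simply because dopamine makes them more active? Shielding and the absence of cues leave little sensory reward, and the fluorescent-protein group measures whatever remains. General activation would raise pressing on both levers, whereas reinforcement favors the active one. Learning needs no added cue, because stimulation follows the press immediately, and seven sessions give ample opportunity to discover it. With a manyfold difference likely, eight mice per group should suffice.

I confidently expect the ChR2 mice to escalate active-lever pressing over the first few sessions, probably reaching hundreds of presses or more per session, with considerable variation between animals. Their inactive pressing should stay low, while controls press both levers infrequently and about equally. Run the experiment as proposed.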